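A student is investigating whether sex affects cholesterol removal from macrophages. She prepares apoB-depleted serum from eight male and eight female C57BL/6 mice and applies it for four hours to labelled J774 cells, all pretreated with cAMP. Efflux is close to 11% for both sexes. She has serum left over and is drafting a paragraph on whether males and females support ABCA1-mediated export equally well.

Ordinary mouse serum draws most of its cholesterol from these cells through routes other than ABCA1, even after cAMP treatment.

**1. How much of her total should she attribute to ABCA1?**

She should expect about 1 percentage point, within a range of 0-2. Assuming the substantial share familiar from human serum could exaggerate it severalfold. This expectation is not widely verified, so her own measurements should overrule it.

**2. Do the matching totals answer her question?**

They do not. One sex could have twice the other's ABCA1 component, and a slight difference in the other routes would conceal it. For now, she should call the share unmeasured but probably small.

**3. What should she do with the remaining serum?**

She should assay each sample on induced and uninduced cells, in triplicate or more. Efflux is 100 × medium counts / (medium + cell counts), less the corresponding serum-free blank. Induced minus uninduced efflux estimates each animal's ABCA1 component. She should compare these values between sexes, including negative ones, and report both totals too.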